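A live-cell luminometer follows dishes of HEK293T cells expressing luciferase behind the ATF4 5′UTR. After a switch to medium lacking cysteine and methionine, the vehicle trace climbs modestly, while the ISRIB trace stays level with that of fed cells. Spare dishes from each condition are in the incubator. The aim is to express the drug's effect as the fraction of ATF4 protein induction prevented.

Blot the spare dishes for endogenous ATF4, and read the traces at harvest time. For either signal, stress raises baseline U to S, and drug lowers it to I. The fraction prevented is therefore (S − I)/(S − U).

The two fractions need match only if light tracks ATF4. However, light reflects luciferase production, which starvation induces weakly, whereas ATF4 also depends on its own transcription and turnover. Whatever the exact cause, light can give a fraction of one while protein gives less, despite agreement under ER stress. Report both, using the blot's fraction for protein.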